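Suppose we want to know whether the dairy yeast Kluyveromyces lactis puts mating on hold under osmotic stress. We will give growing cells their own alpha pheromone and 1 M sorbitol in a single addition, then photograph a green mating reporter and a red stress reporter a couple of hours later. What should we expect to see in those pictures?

Notice that sorbitol and pheromone arrive together. In Saccharomyces cerevisiae, 1 M sorbitol with 10 µM alpha factor kills about a third of cells within two hours, and death can produce spurious red signal. In our species that is a risk to check, since apparent stress responders could be dead. First try 0.75 M KCl, which differs in chemistry and strength and gives about fivefold less death in S. cerevisiae. Count dead cells with 0.01% methylene blue under the combined treatment, exclude them, and check red signal against identically treated, unstained, reporter-free cells.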